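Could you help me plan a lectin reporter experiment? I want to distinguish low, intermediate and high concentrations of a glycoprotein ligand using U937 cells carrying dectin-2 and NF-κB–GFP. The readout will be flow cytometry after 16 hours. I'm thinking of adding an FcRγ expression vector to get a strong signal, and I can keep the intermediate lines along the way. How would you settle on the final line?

Compare dectin-2 lines with and without the vector, and choose by channel capacity, which measures how much GFP can tell you about dose. Extra FcRγ makes these cells brighter and more sensitive, but also gives them a high baseline and more noise. Expect to lose nearly half the capacity, so brightness or EC50 alone would point you to the poorer reporter.

1. Stimulate both lines side by side with nine or ten concentrations, running from zero to saturation.

2. Record around 100,000 cells per line over that range at the same detector settings. Export the single-cell values, because you need the spread at every concentration.

3. Divide fluorescence into bins and find the proportion of cells in each bin at each dose. Multiply these proportions by trial dose probabilities, initially equal, to make a joint probability table.

4. Work out the mutual information, H(dose) + H(GFP) − H(dose, GFP). Each H is −Σp log₂p, applied respectively to the dose totals, the bin totals and the entire table.

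5. Let an optimizer adjust the dose probabilities until the information peaks. That peak is the capacity.

6. Remove sampling bias by repeating this at several sample sizes N and fitting a straight line to capacity versus 1/N. Use its intercept.

7. Scramble the dose labels and run the code again. You should get practically zero bits.

You may hear that growing the FcRγ cells in mannose brings their baseline down. It does, but it also inhibits dectin-2 responses to added ligand, and it hasn't been shown to recover capacity. Run your comparison in ordinary medium, then bank the line with the larger intercept, which you should expect to be the one without the vector.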